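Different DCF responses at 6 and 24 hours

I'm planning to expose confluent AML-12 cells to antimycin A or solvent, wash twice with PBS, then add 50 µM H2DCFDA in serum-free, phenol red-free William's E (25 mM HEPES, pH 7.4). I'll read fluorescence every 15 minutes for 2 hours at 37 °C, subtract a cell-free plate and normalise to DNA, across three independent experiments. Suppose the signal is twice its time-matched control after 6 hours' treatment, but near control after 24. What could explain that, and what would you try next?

Antimycin binds complex III very tightly, so two washes and a two-hour read shouldn't release the block. Nor is the probe likely to run out. Assuming 100 µL per well, you have 5 nmol, while tens of picomoles of DCF are readily measurable. Exported DCF still counts because you read the whole well, and your time courses will reveal any plateau.

Fuel is a closer contest. Roughly 40,000 cells forced onto glycolysis at 0.5 to 1 pmol glucose per cell per hour would use 0.1 to 0.25 µmol by 6 hours and 0.5 to 1 µmol by 24, against perhaps 1 to 2 µmol supplied. Complete exhaustion is unlikely, but acidification and energy stress are plausible late on. DNA normalisation corrects for detached cells, though not for attached, leaky ones that process the probe poorly.

I would read your result as a transient rise in probe oxidation. If the monolayer stays healthy, the likeliest explanation is adaptation, through greater antioxidant capacity or reduced electron supply to complex III. If DNA has fallen substantially, you may instead be measuring resistant survivors or failing cells. Next, sample at 3, 6, 12 and 24 hours for DCF slope, raw DNA, LDH release, ATP, glutathione and Nqo1 or Hmox1 expression. At 24 hours, also challenge separate wells with fresh antimycin or a modest peroxide dose. A restored antimycin response would suggest waning exposure, whereas viable cells with induced defences and a blunted peroxide response would support adaptation.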